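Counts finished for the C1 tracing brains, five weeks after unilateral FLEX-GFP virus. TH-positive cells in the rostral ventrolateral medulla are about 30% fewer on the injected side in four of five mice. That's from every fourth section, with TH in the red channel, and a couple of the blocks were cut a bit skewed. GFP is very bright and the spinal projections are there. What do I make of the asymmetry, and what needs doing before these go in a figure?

My best bet is that heavy GFP expression has reduced TH or killed some C1 cells. Skew could contribute, but shouldn't consistently disadvantage the injected side.

First recount blind, aligning each side separately to the caudal pole of the facial nucleus. If the gap disappears, it was sampling. Otherwise, stain a spare series for NeuN and Iba1. Preserved neurons with healthy GFP-positive, TH-weak cells suggest downregulation, while fewer neurons with gliosis suggest death. Damage confined to the track points to the injection itself.

If the deficit holds, test five- and tenfold virus dilutions at three to four weeks, alongside vehicle. The projections can still go in a qualitative figure once you've checked GFP/TH overlap and reported the deficit, but use the diluted cohort for quantification.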